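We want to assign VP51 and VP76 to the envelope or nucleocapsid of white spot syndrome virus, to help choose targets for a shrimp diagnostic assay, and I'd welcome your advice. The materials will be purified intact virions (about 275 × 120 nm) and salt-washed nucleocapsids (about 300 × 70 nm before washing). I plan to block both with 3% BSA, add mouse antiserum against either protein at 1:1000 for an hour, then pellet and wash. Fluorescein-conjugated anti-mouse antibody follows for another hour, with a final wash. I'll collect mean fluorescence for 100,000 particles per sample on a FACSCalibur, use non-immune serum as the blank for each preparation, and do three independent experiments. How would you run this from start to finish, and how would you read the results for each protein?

Your comparison rests on antibody access: an intact envelope exposes its own surface proteins and hides the nucleocapsid. My first concern would be size, because these particles are near or below a FACSCalibur's scatter limit, and many events will be clumps or several particles together. That prevents you from counting copies per virion, but you only need to know which preparation binds antibody. Washed particles carrying a repeated antigen can provide that contrast. To reverse it, clumping or nonspecific binding would have to outweigh specific staining, which is unlikely if each preparation is clearly resolved against its own blank.

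Damaged envelopes could also expose capsid antigen, but modest breakage would only narrow the contrast. Salt washing could remove a loosely attached protein, which matters mainly if both preparations are negative.

I would check both preparations by negative-stain electron microscopy and use comparable particle concentrations. Block, stain and wash as planned, resuspending gently and clearing antibody aggregates beforehand. Include non-immune serum at 1:1000, a particle-free staining control and, if available, anti-VP28 for envelope and anti-VP664 for nucleocapsid. Acquire in filtered buffer at low flow with logarithmic amplification, set the side-scatter threshold against buffer, and keep settings fixed. Check that event rates fall with dilution, then collect your 100,000 events and compare each mean with its own blank across the three experiments.

The plan should give a usable qualitative assignment. For each protein, staining of virions with nucleocapsids near background means envelope, while strong nucleocapsid staining with weak virion staining means nucleocapsid. If both stain, check for broken virions or residual envelope. If neither does, the epitope may be hidden or washed away, and a Western blot of the fractions will help. For your diagnostic, an envelope target suits intact-virus capture, whereas a nucleocapsid target needs a lysis step.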